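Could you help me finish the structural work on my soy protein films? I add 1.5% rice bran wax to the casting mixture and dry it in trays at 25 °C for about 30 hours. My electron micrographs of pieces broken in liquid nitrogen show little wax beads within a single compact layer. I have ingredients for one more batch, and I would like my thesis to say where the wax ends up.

Most people would read those micrographs as proof of dispersion, but fracture images mostly capture texture and can miss wax layers adjoining protein. Use your last batch to make the wax visible. Color it with Sudan III before emulsifying, keep your drying schedule, and cast a wax-free control. Under a light microscope, compare their cross-sections for dyed bands at either edge. Then take electron micrographs of both faces, including the tray side, where wax can also accumulate. Write "dispersed" only if dye spans the thickness and both surfaces agree. Beads plus bands mean "partly stratified".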